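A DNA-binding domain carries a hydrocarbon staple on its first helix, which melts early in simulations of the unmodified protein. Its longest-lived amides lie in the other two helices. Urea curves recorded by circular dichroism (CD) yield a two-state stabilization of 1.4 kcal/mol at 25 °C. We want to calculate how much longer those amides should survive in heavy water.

Plan for nearly unchanged core exchange, and regard the roughly tenfold slowing from exp(ΔΔG/RT) as a probable ceiling.

To see why, let the first helix and core open independently, with equilibrium constants H and C. Their contributions to the CD signal add:

S = baseline + a/(1 + H) + b/(1 + C).

Here a and b are their folded amplitudes. Stapling lowers H, moving one component to higher urea. If the transitions overlap, a two-state fit reads that movement as global stabilization.

The four possible states have weights 1, H, C and HC, so the fraction with an open core is

(C + HC)/[(1 + H)(1 + C)] = C/(1 + C).

H cancels. With rapid reclosing (EX2) and small C, k_observed ≈ k_intrinsic × C. Only amides in the stapled helix benefit from lowering H.

Real segments are partly coupled, and experimental support is sparse, so measure the remainder. Sample both proteins from a quarter of the parent's core half-life to three half-lives, adding early points for the stapled helix and a few late ones. Report RT ln(k_parent/k_stapled) from the most protected amides as the global gain.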